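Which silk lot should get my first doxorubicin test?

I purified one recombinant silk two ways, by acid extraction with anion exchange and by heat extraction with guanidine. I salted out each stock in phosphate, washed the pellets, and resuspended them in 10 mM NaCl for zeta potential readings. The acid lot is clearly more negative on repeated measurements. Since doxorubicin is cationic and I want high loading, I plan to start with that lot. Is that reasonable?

Yes, start with the acid lot. Charge can mislead people when they measure the soluble silk and carry that ranking over to particles, because the order of differently purified stocks can flip as spheres form. You took your readings after salting-out and washing, so they already belong to the surfaces that will contact the drug. The ordinary expectation that a more negative carrier binds more cationic cargo is a sensible guide here. Go ahead with your overnight incubation, and get the actual loading from the drug depleted per milligram of spheres.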